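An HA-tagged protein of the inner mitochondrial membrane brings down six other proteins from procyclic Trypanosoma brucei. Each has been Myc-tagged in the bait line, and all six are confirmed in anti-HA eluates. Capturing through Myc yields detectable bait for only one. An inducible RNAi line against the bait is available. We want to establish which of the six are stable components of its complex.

Consider what produces each signal. A partner reaches an eluate only if it is bound in the cell, survives extraction, is captured through an accessible tag and stays attached during washing. Roughly,

recovery = fraction bound × extraction survival × capture efficiency × wash survival.

Reversing the experiment can change these factors without changing membership. A buried tag, for example, could bring capture of the complex near zero, although that explanation is unproven. Reverse recovery therefore adds support, while its absence cannot exclude anything.

Native electrophoresis removes capture and washing from the product, so it should lead. However,

native signal = assembled protein surviving extraction and the run + antibody background.

Background can mimic membership, since anti-HA can give a band near 720 kDa in procyclic cells. Extraction can conceal membership, since detergent can remove one subunit and leave the rest as a sharp band. The procedure follows from these terms.

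1. Solubilize crude membranes mildly, run candidates beside the bait on native PAGE, and blot for both tags.

2. Identify background using cells lacking each tag.

3. Where a candidate's band is absent, follow both proteins through decreasing detergent concentrations. Do this before excluding or downgrading it, and retag at the other terminus only if the band stays absent.

4. Precipitate both ways with negative controls. Load about 1% of input, 3–10% of eluate for the captured protein and the rest for its partner.

5. Accept reproducible co-migration plus specific precipitation in either direction. Co-migration alone is provisional. Precipitation alone, after titration, indicates association.

6. For doubtful cases, induce RNAi and look for loss of the candidate's native band or reduced abundance. Run denaturing blots too, because a protein can leave the complex without being degraded.

This reasoning requires a complex that survives native gels, and a tightly bound client could still pass. Results differ among laboratories, so test your own complex's behavior with the dilution series.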